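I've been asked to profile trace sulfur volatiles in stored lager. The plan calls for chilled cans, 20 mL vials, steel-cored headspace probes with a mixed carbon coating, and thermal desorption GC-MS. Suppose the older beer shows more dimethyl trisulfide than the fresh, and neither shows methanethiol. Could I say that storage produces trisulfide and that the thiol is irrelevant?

I'd be inferring the absence of a fragile compound after handling that might transform it. Such handling depletes originals and presents their derivatives as discoveries. It reminds me of PCR, where long and short products pair up during the reaction and the hybrids look like additional gene transcripts.

My starting form would be methanethiol, and my derivative trisulfide, conceivably made by oxidation on steel. If storage really increased the thiol, I might attribute that rise to the wrong compound.

So I couldn't make either claim yet. With fruit, steel-cored probes can miss methanethiol and may enhance polysulfides, and carbon doesn't ensure recovery. Results elsewhere are inconsistent, and beer is an extrapolation. I'll spike lager with 10 µg/kg methanethiol by itself and follow the thiol, disulfide and trisulfide. I'll do this with the probe and with a thin film plus one glass-jacketed PDMS stir bar, sharing an unstirred headspace for 150 minutes at 40 °C before desorption in a single tube.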